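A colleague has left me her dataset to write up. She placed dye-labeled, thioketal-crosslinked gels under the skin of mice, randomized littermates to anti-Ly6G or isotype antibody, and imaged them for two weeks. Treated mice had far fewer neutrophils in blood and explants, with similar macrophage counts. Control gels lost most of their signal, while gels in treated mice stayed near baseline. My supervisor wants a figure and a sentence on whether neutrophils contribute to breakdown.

The standard approach is to read a lineage's role from the depletion curve, and its weakness appears when that curve doesn't move. With an oxidation-sensitive gel, a few leftover neutrophils may sustain breakdown and make the lineage look irrelevant. In that situation I would want to disable the oxidative burst and follow ablation and recovery before dismissing them.

Here, though, the treated gels kept their signal. Whatever neutrophils survived were plainly too few to keep degradation going, so there is no unchanged curve to explain. I can interpret the comparison as it stands.

I'll normalize each gel to its early baseline, plot both groups, and estimate the difference in remaining signal at two weeks with a confidence interval, treating each mouse as one observation. I'll give the control half-life and state that treated gels did not reach theirs during imaging. The cell counts can go in the next panel.

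My sentence will say that neutrophil depletion markedly slowed degradation, supporting a neutrophil contribution to the breakdown of this gel over the period observed.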